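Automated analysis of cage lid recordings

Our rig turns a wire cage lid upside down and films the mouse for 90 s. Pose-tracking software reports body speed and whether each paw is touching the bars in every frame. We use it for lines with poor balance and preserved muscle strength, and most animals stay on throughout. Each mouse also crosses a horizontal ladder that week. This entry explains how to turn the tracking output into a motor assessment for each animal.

1. Label events with hindpaws off and forepaws attached as hindlimb releases, and exclude them from contact errors. Able climbers do this far more than ataxic mice, so summing all lost contacts can give healthy animals the worst marks. Provisionally treat more releases as better.
2. Have someone unaware of genotype review the events. Contact data alone may confuse releases with missed grasps or the start of a fall. Store those separately, and assign no direction to forelimb releases.
3. Export the number and total duration of stops, reading more as worse. Try a 1 s minimum and fix it using coded pilot files, since ataxic pauses are often too brief for a 3 s filter.
4. Export latency and whether the mouse reached 90 s. Divide scores by hanging time when it varies, so that observation length does not drive them.
5. Run Spearman correlations against ladder errors within each genotype, because these readings are not well established and may also reflect fatigue or exploration. Reconsider releases as failures if they accompany more errors or early falls.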